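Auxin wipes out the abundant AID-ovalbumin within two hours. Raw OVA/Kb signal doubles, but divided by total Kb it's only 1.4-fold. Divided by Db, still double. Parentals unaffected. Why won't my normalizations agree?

Most likely they disagree because Kb itself is responding to the ovalbumin. Your numbers imply that total Kb rose about 1.4-fold while Db stayed flat. Degrading an abundant antigen supplies a burst of SIINFEKL, which can bring extra Kb to the surface when good peptides are limiting. Dividing by Kb then cancels part of your effect. Flat Db and unaffected parentals argue against general class I induction.

That is a large rise for one antigen, though, so check for spillover from the OVA/Kb channel if you co-stain. Stain for Kb alone in a separate tube, which also removes antibody competition. If the rise disappears, fix the compensation or keep the stains separate. If it persists, try a second Kb clone, since some are sensitive to the bound peptide.

To confirm that peptide supply is responsible, the best control is the same construct with its SIINFEKL anchor residues mutated. It should degrade normally with little Kb increase. A quicker check is that a proteasome inhibitor blocks the auxin response, although it also lowers baseline presentation.

I would report the twofold increase, with background from parental cells subtracted, and show Kb and Db alongside it. Db is the better reference here. The Kb ratio answers a different question, namely how much the share of Kb carrying SIINFEKL has grown.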